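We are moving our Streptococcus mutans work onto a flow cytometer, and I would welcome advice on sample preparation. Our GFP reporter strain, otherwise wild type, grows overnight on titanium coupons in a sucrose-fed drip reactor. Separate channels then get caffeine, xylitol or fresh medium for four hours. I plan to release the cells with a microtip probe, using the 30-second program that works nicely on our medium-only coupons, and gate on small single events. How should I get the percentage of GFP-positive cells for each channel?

Work out the probe program on treated coupons first. Four hours of either compound can make a biofilm much more cohesive, apparently because stress induces GbpC, a lectin that attaches cells to glucan already present. Your 30 seconds could free the controls while leaving treated cells in lumps that your strainer or gate removes. If those cells respond most strongly, you will underestimate induction. That bias is a reasoned expectation and has not been measured, so inspect your own suspensions.

Take spare coupons from every channel and try 40, 80, 120 and 160 seconds of total sonication, delivered on ice in 10-second pulses with rests. Before filtering, photograph three or more fields of each in transmitted light. Divide the area occupied by anything larger than a cell pair by the area of all cells, bearing in mind that thick lumps hide many cells.

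Pick the briefest program that disperses the worst channel, and use it for all three. Confirm that they show similarly little aggregation and that controls retain their brightness and colony counts. Then run the cytometer, setting the GFP threshold with a reporter-free strain.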